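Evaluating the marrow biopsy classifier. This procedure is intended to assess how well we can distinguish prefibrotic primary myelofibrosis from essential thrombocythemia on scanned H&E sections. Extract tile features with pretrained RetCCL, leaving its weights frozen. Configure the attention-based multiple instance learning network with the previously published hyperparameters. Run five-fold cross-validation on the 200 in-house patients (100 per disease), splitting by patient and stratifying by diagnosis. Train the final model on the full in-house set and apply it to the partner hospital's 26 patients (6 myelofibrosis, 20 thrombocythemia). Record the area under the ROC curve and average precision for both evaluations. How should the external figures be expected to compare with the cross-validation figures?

The class balance changes between the two evaluations: myelofibrosis makes up 50% of the in-house set but only 23% of the external set. The area under the ROC curve (AUROC) does not depend on prevalence, so it can be compared directly. Average precision does, and with myelofibrosis as the positive class its chance level falls from about 0.50 to about 0.23. For illustration, a threshold giving 80% sensitivity and 85% specificity yields 84% precision in-house and 62% externally, with no loss of discrimination.

The external figures also come from a single training run, which raises the question of a lucky random seed. For that to change the reading, variation between runs would have to rival the uncertainty from the test sample itself. Here the feature extractor is frozen, the hyperparameters are fixed, and only a small network is trained. As a rough estimate, reseeding might move the AUROC by a few hundredths. By comparison, an AUROC near 0.9 measured on 6 positive and 20 negative patients has a standard error of roughly 0.09, and one badly ranked myelofibrosis case can cost 0.1 or more. Nor is the model being picked from several runs, so the seed is as likely to hurt as to help. One final model is adequate for this comparison.

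Expect the external AUROC to be similar to the cross-validation value or somewhat lower. Differences in fixation, decalcification and staining tend to pull it down, while training on 200 patients instead of 160 helps slightly. With so few cases, it could also come out higher by chance. Expect average precision to fall further, largely because of prevalence. Report both metrics with confidence intervals, and give each average precision beside its chance level. An external AUROC near the internal one supports transfer to the partner hospital, although it measures that performance only loosely.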